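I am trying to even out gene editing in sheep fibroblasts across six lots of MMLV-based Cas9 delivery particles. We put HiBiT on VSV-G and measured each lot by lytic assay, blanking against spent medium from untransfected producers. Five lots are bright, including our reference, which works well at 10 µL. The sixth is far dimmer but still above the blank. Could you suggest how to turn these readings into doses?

Check that each reading reflects the tag before you divide by it. Particles of this type can yield luminescence even when nothing is tagged, and spent medium misses it. Your sixth lot could therefore have little or no detectable tagged envelope.

Start by making three independent lots with untagged VSV-G, keeping the cargo and concentration procedure unchanged. Run a p30 ELISA on all nine. Assay them together at full, one-tenth and one-hundredth strength, with standards and buffer, and subtract the buffer value.

Next, using linear-range wells, multiply the untagged signal by the ratio of tagged to untagged p30 input. That is each lot's particle background, which you subtract. For a lot reading around a hundred times that background, the correction is only about 1%. For the dim lot it could be decisive, so set that lot aside unless its remainder exceeds three standard deviations of the untagged lots at equivalent input.

Finally, dose each accepted lot at 10 µL × corrected reference signal/corrected lot signal. This equalizes relative envelope abundance and does not measure Cas9.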